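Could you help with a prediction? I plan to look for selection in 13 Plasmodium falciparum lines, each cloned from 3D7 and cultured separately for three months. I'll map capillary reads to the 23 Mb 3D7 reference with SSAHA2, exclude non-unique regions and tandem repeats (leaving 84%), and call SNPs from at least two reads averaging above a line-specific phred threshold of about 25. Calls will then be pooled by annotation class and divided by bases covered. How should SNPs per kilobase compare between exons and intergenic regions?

Start with how many real mutations there will be. Three months is about 45 asexual cycles. At a rough rate of a few substitutions per ten billion bases per cycle, your 19 Mb of usable sequence should acquire fewer than one per lineage. Mutations arising after cloning must also become common in the culture to be seen. Across all 13 lines, I would expect a handful of detectable new SNPs, perhaps including a few coding changes favoured in culture.

Now compare the errors. Phred 25 means about one wrong base in 300. Two reads of that quality would agree on a wrong base at roughly three sites per million, or about 60 per line if everything were covered twice. Many bases will be of better quality, but errors also recur in the same sequence contexts, and any mistakes in the reference will be called as well. False calls are therefore likely to outnumber real ones considerably.

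They will also fall unevenly. Intergenic DNA in this parasite approaches 90% AT, against about 76% in exons, and is rich in the A and T runs that cause slippage and misalignment. Your repeat mask removes the worst of this, but leaves many shorter runs. Dividing by bases covered does nothing to correct a higher error rate per base.

The resulting deficit in exons would resemble purifying selection, although there are too few real mutations to measure that. Remove variants shared across the lines, compare with the parental stock, and confirm the remainder by independent resequencing. Different confirmed mutations in the same gene in separate lines would be much better evidence of selection.

I expect more called SNPs per kilobase in intergenic regions than in exons, mainly because of sequencing and alignment error.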